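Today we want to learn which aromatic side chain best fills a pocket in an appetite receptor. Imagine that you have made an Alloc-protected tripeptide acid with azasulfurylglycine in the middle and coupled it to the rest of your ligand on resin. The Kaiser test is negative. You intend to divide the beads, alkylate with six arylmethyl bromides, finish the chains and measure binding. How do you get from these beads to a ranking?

First cleave a sample for LC-MS, because most chains may lack your alkylation site. When the sulfonyl-bound hydrazide nitrogen carries hydrogen, activation can split the fragment, delivering only its N-terminal residue. That also turns the Kaiser test negative. Evidence comes from one peptide family, so measure your own loss.

To rebuild, put Fmoc on that nitrogen at the tert-butyl ester stage, keeping Alloc on the N-terminus. Free the acid with TFA, couple with DIC/HOBt, and cap. Only then remove Fmoc with piperidine and alkylate. Rank only purified ligands whose masses are correct.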